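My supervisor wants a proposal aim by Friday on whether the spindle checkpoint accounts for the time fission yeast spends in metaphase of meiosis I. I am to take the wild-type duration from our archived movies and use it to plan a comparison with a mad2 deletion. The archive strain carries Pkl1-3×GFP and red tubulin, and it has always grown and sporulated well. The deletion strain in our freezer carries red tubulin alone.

Using the archive as wild type could make me credit the checkpoint with a delay caused by GFP. Tagged Pkl1 behaves like a partial loss of function in meiosis I, where metaphase runs long on an undersized spindle. The deletion strain could look faster simply because its motor is intact. Good sporulation is no reassurance, since such spindles usually get through.

Today I can inspect the archived anaphases for microtubule protrusions, which I expect in almost all zygotes even if rich-medium mitoses have none. Then I need the tagged strain beside its untagged parent, filmed at one-minute intervals for three to four hours, through breakdown. Including mitosis in both rich and mating media will distinguish a medium effect from a meiotic one. For about twenty cells per condition, I will compare timing, length, velocity and protrusions in assembly, metaphase and anaphase separately.

The proposal's baseline and sample size will come from the untagged parent. I will keep the archive only for phases that agree with it, which probably means initial assembly.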